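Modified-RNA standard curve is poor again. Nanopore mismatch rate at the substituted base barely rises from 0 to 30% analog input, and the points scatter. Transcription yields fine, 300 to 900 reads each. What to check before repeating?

My best bet is that mismatch at the substituted base is too weak a readout for your analog. Many analogs are mostly called as the parent base, and because the pore senses about five bases at once, their errors often appear at neighboring positions or as deletions. A few hundred reads should be enough when pooled across sites, so reanalyze before making more RNA.

Plot the curve for all four reference bases. With R9.4.1 and Guppy, even a cytidine analog can raise mismatches mostly at U, already the most error-prone base. Then score mismatches, deletions and quality drops within two bases of each substitutable position, subtracting the 0% control site by site. Check whether your base is enriched among the 5% of all positions that rise most, since this can reveal a signal that its pooled rate hides. Use the same basecaller model throughout, and include failed reads, since quality filtering can discard the most modified molecules. If the pass or mapping rate falls with analog input, loosen the alignment too.

The next possibility is low incorporation. T7 often prefers the natural NTP, so 30% input may give only a few percent substitution with a normal yield. Digest the 0% and 30% samples to nucleosides, after thoroughly removing free NTPs, and measure them by LC-MS or HPLC. Little analog points to transcription, while plenty points to detection. If it is low, check the stock concentration and raise the analog fraction by replacing the natural NTP.

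For the scatter, see whether the outliers group by flow cell or prep day, since baseline error can drift as much as a weak signal. Comparing the same transcript region in every sample also removes differences caused by truncated reads.

Before repeating the whole curve, run just 0% and 100% analog, since full-length product made without the natural NTP should be essentially fully substituted. If they separate, use 0, 25, 50, 75 and 100% in duplicate, barcoded on one flow cell, and plot against measured incorporation. If they don't, compare current and dwell time with nanopolish or f5c eventalign, or rely on LC-MS for this analog.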